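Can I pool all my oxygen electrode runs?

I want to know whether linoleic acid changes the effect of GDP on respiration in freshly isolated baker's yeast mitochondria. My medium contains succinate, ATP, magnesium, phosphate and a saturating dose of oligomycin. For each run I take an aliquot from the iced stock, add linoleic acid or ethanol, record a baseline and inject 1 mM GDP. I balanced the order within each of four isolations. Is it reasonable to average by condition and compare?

Average all the technically sound runs by condition within each isolation, including the first of the day, and compare them as you planned.

Pooling causes trouble when GDP is driving phosphorylation. Nucleoside diphosphate kinase turns GDP and ATP into GTP and ADP, and the ADP speeds up respiration. In fresh yeast mitochondria, that stimulation can be about 2.3-fold in the opening run and only about 1.25-fold for hours afterward. Balancing the order cannot cancel something that happens once per preparation, so in that assay you would report the opening run separately and establish a plateau before comparing anything.

Your medium, however, contains saturating oligomycin. ATP synthase is blocked, so any ADP made by the kinase cannot drive phosphorylating respiration, in the first aliquot or any other. Setting that run aside would only cost you data.

1. Apply your usual quality criteria to every trace, looking for steady slopes, adequate oxygen and no bubbles.
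2. Convert the slopes to nmol O/min/mg protein.
3. Subtract each trace's baseline from its rate after GDP, keeping the sign. Report the baselines too, because a fatty acid may change them.
4. Average these differences for linoleic acid and for ethanol within each isolation.
5. Subtract the ethanol mean from the linoleic acid mean, giving one treatment effect per isolation.
6. Report the mean effect with its 95% confidence interval. With four isolations, this is the mean ± 3.18 × SD/2, where SD is the standard deviation of the four effects.

Do not be surprised if GDP slows oxygen uptake. With phosphorylation blocked, it can lower the rate by roughly 10–15%. That figure rests on limited evidence, so let your ethanol runs tell you its size in your own material.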